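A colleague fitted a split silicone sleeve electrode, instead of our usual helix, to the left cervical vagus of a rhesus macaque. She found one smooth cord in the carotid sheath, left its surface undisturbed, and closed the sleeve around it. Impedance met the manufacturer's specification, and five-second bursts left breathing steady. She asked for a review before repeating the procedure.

Separate the sympathetic trunk from the vagus before closing any sleeve. Her smooth cord could contain both, whatever the impedance. She should trace the trunk under magnification and, where it merges, open the shared epineurium and free it without cutting fascicles.

Five-second bursts end before breathing responds. Under propofol with spontaneous respiration, 30-second trains should repeatedly slow breathing by over 20% while scarcely changing pulse, although this sleeve's current threshold needs establishing. A faster pulse warrants inspection for sympathetic tissue, reseating, and retesting. That sign has limited support, and passing never guarantees purely vagal activation.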